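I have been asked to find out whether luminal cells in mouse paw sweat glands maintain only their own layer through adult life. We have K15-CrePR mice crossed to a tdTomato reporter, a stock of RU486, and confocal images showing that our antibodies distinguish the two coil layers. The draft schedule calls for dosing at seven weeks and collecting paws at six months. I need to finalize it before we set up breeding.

The dosing age has to change. K15 appears to lose selectivity as the glands mature, so at seven weeks I would label myoepithelial cells directly, even with a two-day pulse. They cycle slowly and would still be there at six months, looking like luminal descendants.

I will instead give RU486 daily on postnatal days 5 through 9 (P5–P9), at a dose piloted for pups, and let the animals grow up without further treatment. At P22, I will stain baseline paws for luminal K8 and myoepithelial smooth muscle actin. For each mouse, I will divide labeled myoepithelial cells by all labeled coil cells in confocal stacks. I need a value near zero, with luminal labeling clearly above vehicle controls.

Littermates will be collected at P180, alongside separately housed vehicle litters. Only myoepithelial labeling beyond what baseline contamination and leak explain would suggest a change of fate.

Labs have had mixed results with this window, so I will check it against an adult-induced pilot carrying the same reporter, where I expect both layers to be marked.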